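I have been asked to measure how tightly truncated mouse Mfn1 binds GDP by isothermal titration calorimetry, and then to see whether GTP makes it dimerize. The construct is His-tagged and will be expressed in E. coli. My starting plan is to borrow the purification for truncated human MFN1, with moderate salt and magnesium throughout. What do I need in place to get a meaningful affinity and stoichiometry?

Both experiments depend on starting with empty monomer. Truncated human MFN1 needs no special treatment, which makes borrowing its protocol tempting. But truncated human MFN2, purified from E. coli in 400 mM NaCl and 5 mM MgCl₂, keeps host GTP or GDP and is mostly dimeric already. Sharing a name with human MFN1 does not guarantee that the mouse protein shares its behavior. Occupied sites would distort my titration, and existing dimers would hide the response to GTP.

So I will make a small batch in the usual way, denature a known amount, and measure released GDP and GTP against standards by HPLC at 254 nm. An untreated aliquot will go through gel filtration with light scattering. I cannot settle for the mass alone, since emptied human MFN2 can bind added GDP and remain a monomer.

If I find empty monomer, I can keep our buffers. If I find nucleotide, my first attempt will be the procedure that works for human MFN2:

1. I will do the lysis and the Ni-NTA binding, wash and elution in 1 M NaCl at pH 7.5, without magnesium.
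2. I will dialyze overnight against 800 mM NaCl, keeping magnesium out of both the dialysis and any tag cleavage.
3. I will introduce magnesium at gel filtration, in 20 mM HEPES at pH 7.5, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT.
4. I will repeat both checks to learn whether it has worked on the mouse protein.

I should also let the stoichiometry float in the fit. Even emptied human MFN2 can show only about half a site per molecule, so fixing mine at one would be unjustified.

I will start the small batch this week and reserve the HPLC ahead of the calorimeter.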